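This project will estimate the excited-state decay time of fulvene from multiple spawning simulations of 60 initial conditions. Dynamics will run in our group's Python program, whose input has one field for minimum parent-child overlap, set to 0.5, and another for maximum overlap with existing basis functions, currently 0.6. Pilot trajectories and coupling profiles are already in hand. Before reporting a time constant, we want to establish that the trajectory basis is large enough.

The customary check is to raise the redundancy limit until populations stop changing, and in FMS90 this can mislead. There, a single parameter, omax, both caps the back-propagated child's overlap with existing functions and sets the overlap it must have with its parent at spawning. Raising it can therefore lose useful children and slow decay, which is why values of 0.4–0.6 are advised for that code.

Our program takes the two thresholds as independent inputs. Relaxing the redundancy limit leaves the parent-child requirement untouched, so we will use the customary check.

We will hold the parent-child minimum at 0.5 and run redundancy limits of 0.6, 0.7 and 0.8, with all other settings and initial conditions unchanged. For each, we will record basis size, state populations and the fitted decay time, while watching the overlap matrix for near-linear dependence. We will adopt the smallest limit beyond which the decay time changes by less than its sampling uncertainty. Agreement will demonstrate stability with respect to this setting, although it cannot establish accuracy against exact quantum dynamics.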